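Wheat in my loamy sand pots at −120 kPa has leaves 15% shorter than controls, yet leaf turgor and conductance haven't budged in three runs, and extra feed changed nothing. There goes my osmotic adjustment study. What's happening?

Most likely the roots are meeting stronger soil and signalling the leaves to slow down. Even loosely packed loamy sand can harden considerably as it dries, and impeded wheat grows shorter leaves without any change in water status. Your feed result fits this and argues against nutrition.

There are three possibilities I would check, in this order:

- Soil strength is limiting growth. Compare penetrometer readings in wet and dry pots, and wash out some roots. Resistance of just 0.75 to 1 MPa can be enough, and short, thick tips at equal feed support this. A medium that stays soft should restore much of the growth, but looser packing may not.
- The plants are already adjusting osmotically. Steady turgor is what adjustment achieves, so your study may be alive. Compare osmotic potential at full turgor, using leaves rehydrated for about four hours, then frozen and thawed for sap. Values consistently 0.1 to 0.2 MPa more negative than controls would show it, though you would still need to explain the slower growth.
- Drying is acting directly on the growing zone. Root signals or reduced water supply can slow expansion at the leaf base while mature blades look normal. Measure day and night elongation separately. A loss confined to the light period, which eases at high humidity, suggests water supply.

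The cleanest test is impedance without drying. Stand sand columns in nutrient solution, with the water table 30 cm below the surface, and load them with about 17 kg on a 14 cm disc, using foam dummies for controls. Similar percentage shortening points to strength. More simply, cross your two water levels with loose and firm packing, roughly 1.35 and 1.65 g/cm³, with six pots each, and look for shorter leaves in firm, moist, well drained soil. Measure resistance throughout, since the loose pots will harden too.

For osmotic adjustment itself, you probably need a stronger deficit, as −120 kPa is mild for wheat. Use large pots of a peat and vermiculite mix, which hardens little, and dry them over two to three weeks, towards a predawn leaf water potential of −1 to −1.5 MPa, sampling as you go. Loamy sand has so little water left at your current setting that further drying can outrun solute accumulation.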